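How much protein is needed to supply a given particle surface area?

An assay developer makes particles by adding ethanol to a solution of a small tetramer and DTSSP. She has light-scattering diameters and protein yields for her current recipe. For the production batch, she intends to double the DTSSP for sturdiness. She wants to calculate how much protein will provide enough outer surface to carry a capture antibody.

A sphere of diameter d has area πd² and contains protein mass ρπd³/6, where ρ is protein mass per particle volume. Supplying area A at fractional recovery f therefore requires starting mass M = Aρd/(6f).

However, d depends on how assembly proceeds. Ethanol brings clusters into contact, and some contacts reverse. If DTSSP secures them, more crosslinker means more lasting mergers. Merging n equal clusters compactly multiplies diameter by the cube root of n. This mechanism is untested, but it would explain why early DTSSP can enlarge particles. Reusing the old diameter could thus underestimate M, since doubling d halves the area per milligram.

To minimize d, remove that source of mergers. Desolvate without DTSSP, pellet at 15,000 × g for 15 minutes, and sonicate into amine-free buffer. Then fix with 5 mM DTSSP for an hour at 4 °C, quench with Tris and wash.

No general dose relationship exists, and unfixed cores may dissolve, so remeasure d and f in replicate batches. Treat M as approximate, because light scattering emphasizes larger particles.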